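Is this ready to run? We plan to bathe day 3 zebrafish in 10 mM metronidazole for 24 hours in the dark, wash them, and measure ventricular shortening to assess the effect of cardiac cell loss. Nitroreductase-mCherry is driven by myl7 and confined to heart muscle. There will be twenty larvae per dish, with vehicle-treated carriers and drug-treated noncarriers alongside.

Best answer: General drug toxicity is the usual concern, and your treated noncarriers will reveal it.

You are dosing a whole animal to learn about one organ, which misleads when cells elsewhere share the sensitivity. With gfap, for instance, a bath kills central as well as cardiac glia, confounding the heart phenotype. In that case caudal vein injection can deplete the heart without detectable retinal loss, despite dilution and the drug's access to neural tissue.

That problem requires a second expressing population, however, and your line has none. The drug will reach the brain but find no transgenic enzyme there. Run the bath as written, confirm loss of cardiac mCherry, and compare shortening with both controls.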